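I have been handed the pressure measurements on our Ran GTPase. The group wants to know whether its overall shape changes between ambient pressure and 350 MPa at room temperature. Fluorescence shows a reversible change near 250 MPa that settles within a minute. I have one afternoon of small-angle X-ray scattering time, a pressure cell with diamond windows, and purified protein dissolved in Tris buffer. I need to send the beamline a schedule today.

My target is beyond a conformational change, so I should ask whether the route there matters. It can for a crystal. Pushing one straight through a transition may wipe out diffraction, probably because mixed conformers spoil a lattice that can only switch slowly. Faced with that, I would spend a night well below the transition before going higher.

But my protein is dissolved. There is no lattice to preserve, and a mixture of conformers simply gives a population-weighted average of their scattering. The fluorescence also tells me that equilibration is quick. I have no reason to request an overnight slot.

I will run a normal series to 350 MPa, allowing a few minutes at each pressure and spacing the points more closely around 250 MPa. I need buffer measurements at matching pressures for subtraction, and I will compare successive frames for drift or radiation damage. Then I can follow the radius of gyration and finish with an ambient measurement to check reversibility. The afternoon booking can stand.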